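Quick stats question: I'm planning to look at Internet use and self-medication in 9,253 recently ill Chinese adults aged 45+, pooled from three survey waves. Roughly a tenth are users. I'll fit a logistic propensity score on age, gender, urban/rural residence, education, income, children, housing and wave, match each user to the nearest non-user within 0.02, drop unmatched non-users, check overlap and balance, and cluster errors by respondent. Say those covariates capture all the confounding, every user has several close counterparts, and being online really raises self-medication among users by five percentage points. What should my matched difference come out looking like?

It should come out near five percentage points higher in users, give or take sampling noise. With all confounding captured and your balance check passed, the matched non-users show what users would have done offline. Every user finds a match, so you're estimating the average effect among users, which is exactly the effect you specified. Dropping unmatched non-users doesn't change that target, and clustering affects only the standard error.

With about 925 pairs and a fairly common outcome, that standard error is roughly two points, perhaps a little more with repeat respondents. An estimate of three or seven would be unremarkable, and the 95% interval could reach close to zero.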